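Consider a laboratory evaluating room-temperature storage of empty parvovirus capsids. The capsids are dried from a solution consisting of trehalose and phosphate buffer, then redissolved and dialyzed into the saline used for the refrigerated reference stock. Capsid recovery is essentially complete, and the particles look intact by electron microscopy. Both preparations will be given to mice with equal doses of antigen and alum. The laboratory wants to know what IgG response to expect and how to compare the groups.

An antibody titer reflects everything in the injection, so antigen recovery is a reasonable guide only when the formulations otherwise match. They do not match when virus is released from poly(lysine)/poly(glutamate) coacervates. Lower IgG is expected there, possibly because leftover polypeptides hide epitopes or occupy alum, or because the release solution interferes.

These capsids, however, were dried in trehalose and phosphate. They never met a charged polypeptide, and dialysis placed them in the reference buffer. A similar response is therefore a sensible working expectation, and the ordinary comparison is sufficient.

Choose the lowest acceptable titer ratio in advance. Randomize mice between the preparations, immunize and bleed them on the same schedule, and assay serial serum dilutions against native capsids. Subtract the mean log titer of the reference group from that of the stored group, then back-transform the difference and its confidence limits. This gives the ratio of geometric mean titers. Conclude that immunogenicity is preserved if the lower limit exceeds the chosen ratio. No polymer controls or further cleanup are needed.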